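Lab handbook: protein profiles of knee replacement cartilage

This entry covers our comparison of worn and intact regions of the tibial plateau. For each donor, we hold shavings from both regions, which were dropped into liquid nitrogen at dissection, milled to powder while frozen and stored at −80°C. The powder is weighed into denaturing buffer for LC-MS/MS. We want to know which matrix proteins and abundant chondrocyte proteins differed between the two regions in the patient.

1. Check the sample's history. Chondrocytes that spend hours alive in collagenase change their proteins, which is why cartilage intended for isolated-cell proteomics is lightly fixed before digestion. This powder goes from frozen to denatured, so no living cell experiences isolation. Use ordinary extraction. Fixative would only add crosslinks.
2. Weigh the powder cold and add 4 M guanidine hydrochloride with protease inhibitors before it thaws, to limit degradation.
3. Extract with mixing at 4°C for 24 to 48 hours, because dense matrix gives up its proteins slowly. Centrifuge and keep the supernatant.
4. Reduce and alkylate to open disulfide bonds and keep them open. Precipitate with ethanol to remove guanidine, which inhibits trypsin.
5. Digest equal protein amounts with trypsin, desalt and inject in random order, so that instrument drift does not track the region.
6. Compare log2 intensities within donors and correct for multiple testing, since the regions are paired and many proteins are tested. Expect matrix to dominate, and do not read an undetected cellular protein as absent.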